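A microbiologist fermenting digested food with stool bacteria would naturally assume that any acid beyond that in a water control was made by the microbes. But acids can arrive with the food itself, surviving dialysis for unknown reasons. Production is overstated, and an acid being consumed can even appear to be produced.

A chemist makes a similar move when reading the loss of an amide infrared band as hydrogen bonding. In triarylamine amides partly oxidised by light, radicals weaken the band too, probably by gathering neutral molecules around them. Even subtracting the percentage of radicals fails to repair the estimate.

The mechanisms are unrelated, but in both a difference with several sources is awarded to just one.

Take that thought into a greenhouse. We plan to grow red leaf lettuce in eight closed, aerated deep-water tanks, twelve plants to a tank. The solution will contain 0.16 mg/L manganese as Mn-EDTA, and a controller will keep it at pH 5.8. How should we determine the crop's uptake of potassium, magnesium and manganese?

Input minus leftovers corresponds to the excess acid or the lost absorbance, and "uptake" is the label we are tempted to attach. If anything else removes a nutrient, that label claims too much. The analogy can't tell us which nutrient, so you need a fact: most balance within about a tenth, but the share of depleted manganese absent from the plants ranges from none to over half. Even under our conditions, we could report double the real uptake. The cause remains unconfirmed.

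The microbiologist can recover by sampling at time zero. We can't, because our discrepancy develops during growth. Instead, measure dry mass and manganese concentration in young leaves, mature leaves and roots, and sum the products. Don't expect the roots to close the gap. Lacking tissue measurements, do as the chemist must: state an upper bound, and subtract no set percentage.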